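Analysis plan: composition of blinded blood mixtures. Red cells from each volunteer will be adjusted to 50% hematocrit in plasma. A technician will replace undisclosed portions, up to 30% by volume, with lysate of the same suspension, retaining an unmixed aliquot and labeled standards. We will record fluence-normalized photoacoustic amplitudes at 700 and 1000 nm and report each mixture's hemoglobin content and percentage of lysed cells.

These mixtures are concentrated and partly lysed, so near-infrared amplitude should fall even though hemoglobin is conserved. We will therefore treat apparent hemoglobin T, the sum of unmixed oxyhemoglobin and deoxyhemoglobin, as an index of intact cells, and measure true hemoglobin chemically. Taking T0 from each volunteer's unlysed aliquot, we will calculate lysed fraction as 1 − T/T0 and intact hematocrit as 50% × T/T0. Because this relation has limited validation and tends to overstate heavier lysis, estimates will be corrected against that volunteer's standards before unblinding.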